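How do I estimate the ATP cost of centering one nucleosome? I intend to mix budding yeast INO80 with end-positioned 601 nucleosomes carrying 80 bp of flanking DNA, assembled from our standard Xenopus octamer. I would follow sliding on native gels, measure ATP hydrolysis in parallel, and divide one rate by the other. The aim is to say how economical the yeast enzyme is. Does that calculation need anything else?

A shifted band appears when the enzyme moves DNA around a particular set of histones, so its rate of appearance depends on those histones as well as on the enzyme. For yeast INO80 the dependence is large. On your DNA, expect Xenopus nucleosomes to slide some fifty times more slowly than yeast ones at 10°C, and to lag at 30°C too. That rate is your denominator, so you would be pricing the movement of a slow, foreign substrate.

Make a new octamer from yeast H2A, H2B and H3. You can keep your Xenopus H4, which leaves sliding within twofold of an all-yeast particle. Don't stop at swapping the dimers, because that recovers only about sevenfold.

Use 40 nM enzyme with 10 nM nucleosomes, and work at 10°C, since at 30°C the reaction is almost over in seconds. Include a tube without ATP. Measure hydrolysis on the same new nucleosomes under identical conditions, then divide the initial rate of ATP consumption by the initial rate of centered product formation.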